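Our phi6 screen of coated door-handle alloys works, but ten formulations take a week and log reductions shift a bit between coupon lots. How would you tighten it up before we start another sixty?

I would switch to a single-time-point screen with spot titration, and compare every formulation with controls from its own coupon lot. Plating is usually the bottleneck, while lot shifts usually reflect surface finish, oxide or coating thickness.

Choose the contact time that best separated your first ten, ideally one giving about 2 log for a middling performer. Use three coupons per formulation, recover in neutraliser in multiwell plates, and dilute with a multichannel pipette. Spot 10 µL of each dilution in triplicate on Pseudomonas syringae lawns and incubate overnight at about 25 °C. Phi6 plaques can merge, so read them early and compare against full plates once. Twenty formulations a week is a reasonable target.

Before starting, test three coupons from each existing lot on the same day, both bare and with one reference coating. If the bare coupons differ, standardise polishing, degreasing and time before coating, especially for copper alloys, whose own activity changes with tarnish. If only coated ones differ, check thickness and cure. If neither does, you were probably seeing day-to-day variation, so tighten humidity, temperature and drying time. Ideally, buy one lot for all sixty, with 20% spare. Otherwise, spread each formulation across lots.

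Use one aliquoted phage stock with a fixed protein load throughout. Every run should include bare alloy, inert plastic and the reference coating, with plastic recovered at both time zero and the endpoint. If bare alloy retains much less phage than plastic, report reductions against both, since an active alloy can make a working coating look useless. Randomise the order, and repeat runs where the reference moves more than about 0.5 log from its usual value. Check neutralisation for each new chemistry by spiking a little phage into coupon eluate, because leached metal can keep killing in the tube.

Treat differences under 0.5 log as ties, and take the best eight to ten into full plaque assays on three separate days, including abrasion and artificial sweat. Add MS2 at that stage if non-enveloped viruses matter, since phi6 is relatively easy to inactivate.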